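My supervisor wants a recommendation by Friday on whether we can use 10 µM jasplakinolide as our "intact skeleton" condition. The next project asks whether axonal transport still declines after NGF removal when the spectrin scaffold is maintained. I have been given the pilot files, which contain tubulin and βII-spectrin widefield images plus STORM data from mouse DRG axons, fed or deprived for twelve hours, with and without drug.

The transport argument requires a scaffold that is both present and ordered along the route. A good periodicity score won't establish that, because this dose preserves most regions while depleting others of spectrin. Withdrawal alone disturbs order and spares coverage. I could end up comparing two kinds of damage.

Before recommending anything, I'll reselect single distal axons using only tubulin. Proximal axons appear weakly periodic even in health, a tentative point I can check in the fed controls.

For each axon, I'll divide the centerline length bearing spectrin by the full tubulin centerline length, checking focus, continuity and sensitivity to my shared background threshold. Separately, I'll average autocorrelations from 1,900 nm windows and take the 190 nm peak minus the 95 nm trough, both including and excluding vacant windows.

If the drug lowers coverage, particularly in fed axons, I'll advise against calling that condition intact and propose a titration using both readouts. A 1 µM dose can block withdrawal-induced c-Jun phosphorylation, but I can't assume it avoids gaps. The depletion is known from one dose and system, so our own controls must decide.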